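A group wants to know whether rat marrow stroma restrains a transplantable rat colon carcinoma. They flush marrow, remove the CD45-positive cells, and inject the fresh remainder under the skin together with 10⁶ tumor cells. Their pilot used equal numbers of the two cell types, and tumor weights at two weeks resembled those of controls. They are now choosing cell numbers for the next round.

Let r be the number of stromal cells per tumor cell and W(r) the mean tumor weight. Suppression is then S(r) = 1 − W(r)/W(0).

The pilot estimates only S(1). Concluding that smaller doses must also fail requires that S never fall as r rises. But a tumor's weight reflects the net action of several stromal subpopulations. Write this as S(r) = A(r) − B(r), where A is restraint and B is any opposing influence. If A levels off while B keeps growing, S peaks and then declines.

That explanation is unproven, but the decline can occur. In mouse melanoma, suppression can be clear at r = 0.1, slight at 1, and absent at 2. A small S(1) therefore leaves S(0.1) unknown, and the next step is downward.

Keep 10⁶ tumor cells and compare r = 0, 0.1, 1, and 2 in about twelve animals each, making 0.1 the primary comparison. Weigh tumors at two weeks. Findings differ between laboratories, and rats need their own titration, so confirm the best ratio independently.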